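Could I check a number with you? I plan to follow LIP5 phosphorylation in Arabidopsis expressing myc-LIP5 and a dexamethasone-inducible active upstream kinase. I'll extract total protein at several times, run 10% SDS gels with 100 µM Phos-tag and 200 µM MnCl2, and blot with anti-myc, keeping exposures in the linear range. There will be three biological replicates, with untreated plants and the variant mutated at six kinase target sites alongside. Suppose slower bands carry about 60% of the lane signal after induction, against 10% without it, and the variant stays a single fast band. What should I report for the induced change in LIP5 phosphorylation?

Phos-tag slows proteins carrying phosphate, and anti-myc then reports how the tagged protein is distributed among the bands. Your percentage therefore estimates the share of myc-LIP5 in shifted forms. It does not count phosphates per molecule, and some phosphorylated forms may barely shift.

Could something else produce the slower bands? Another modification or a cross-reacting protein could, but it would have to account for half the lane, appear on kinase induction and vanish when six target sites are mutated. Without induced phosphorylation, you would expect the shifted share to stay near 10%, or an unrelated band to appear in the variant lanes too. Your controls make that explanation unlikely, and phosphatase treatment would simply add direct confirmation.

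Unequal transfer could bias the number, because manganese Phos-tag gels retain phosphorylated protein. The usual EDTA soak before blotting largely deals with this. Any remaining loss would tend to understate the shifted share in both conditions, so it would not create your increase.

Phosphorylation might also stabilise LIP5, allowing the modified forms to accumulate. Taking a fraction within each lane handles differences in loading and total abundance, and the accumulated protein is still phosphorylated. This only means that you should not present the change as a phosphorylation rate.

I would report that the phosphorylated, mobility-shifted fraction of myc-LIP5 rose from about 10% to about 60% after kinase induction, an increase of 50 percentage points, or roughly sixfold. Give the time point and the spread across your three replicates, and state that the shift requires one or more of the six mutated sites. Lead with the two percentages, since the fold change is sensitive to background subtraction in the faint uninduced bands.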